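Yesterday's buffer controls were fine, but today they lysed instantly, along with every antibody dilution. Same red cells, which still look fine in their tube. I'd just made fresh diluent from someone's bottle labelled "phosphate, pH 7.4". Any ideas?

My bet is that the bottle holds plain phosphate buffer with no saline, so your new diluent is hypotonic. Red cells burst within seconds in something like 10 mM phosphate, even at the right pH. That would explain why the controls and every antibody dilution lysed while the stock cells look fine.

Remake the diluent from PBS you trust, or make PBS with 137 mM NaCl, 2.7 mM KCl, 10 mM disodium phosphate and 1.8 mM monopotassium phosphate at pH 7.4. Include your usual supplements, and if this is a complement assay, use its specified buffer with calcium and magnesium.

You can confirm the cause in ten minutes. Put 20 µL of cells into 1 mL each of known good saline, today's diluent, and today's diluent with 9 mg of NaCl dissolved in it beforehand. Mix and spin briefly. If only the unsalted diluent gives a red supernatant, you have your answer. An osmometer also settles it, since you want about 280 to 300 mOsm/kg.

A dilution error, such as treating a 1× solution as a 10× stock, would behave the same way, so check your arithmetic and ask the owner what's in the bottle. If added salt doesn't protect the cells, suspect detergent in the stock or on the glassware. Persistent foam after shaking is a clue, provided there's no protein in it, and the fix is fresh reagents in new plasticware. If even the good saline causes lysis, try clean tubes and then fresh cells.

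Discard today's results and any working cell suspension made in that diluent. Make the antibody dilutions again too, because they'd carry the bad buffer into the repeat. Your antibody stock and original cells should be fine as long as neither was topped up with it. Before adding antibody next time, test a drop of cells in the new diluent and check that it stays cloudy, since lysed suspensions turn clear red.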